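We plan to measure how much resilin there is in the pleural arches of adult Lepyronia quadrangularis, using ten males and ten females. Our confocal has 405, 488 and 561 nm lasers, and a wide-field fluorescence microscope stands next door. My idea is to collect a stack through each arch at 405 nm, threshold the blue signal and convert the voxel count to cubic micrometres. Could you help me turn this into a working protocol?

That threshold would count cuticle as resilin, because chitinous cuticle in these froghopper arches fluoresces blue at 405 nm. Give the resilin its own signal with Acridine Orange.

1. Digest the muscle with 0.5 mg/ml hyaluronidase/trypsin for five hours at 37°C. Proteinase K and collagenase would digest your resilin.
2. Photograph each unstained arch under wide-field ultraviolet with a DAPI filter set.
3. Stain overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, without Calcofluor White.
4. Dehydrate in ethanol and mount in methyl salicylate.
5. Excite the dye at 488 nm and collect 520–580 nm. Excite the cuticle at 405 nm and collect 410–465 nm. Adjust the detector offset to reduce cuticle signal in the dye channel.

Scan an unstained arch in the same mountant at identical settings to find the background. Once the stained region clearly exceeds that level and matches its ultraviolet photograph, count its voxels and multiply by the voxel volume. Compare the sexes on that figure, and assign the blue signal outside it to cuticle.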